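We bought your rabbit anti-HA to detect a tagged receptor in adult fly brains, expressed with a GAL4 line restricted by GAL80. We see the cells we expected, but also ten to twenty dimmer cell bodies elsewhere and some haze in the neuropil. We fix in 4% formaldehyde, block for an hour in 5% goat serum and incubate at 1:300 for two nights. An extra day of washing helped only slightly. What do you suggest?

We'd first try a more dilute, preadsorbed primary, since haze that resists washing usually means excess or cross-reacting antibody. Compare 1:300, 1:1,000 and 1:2,000 for two nights at 4°C, with 0.3 to 0.5% Triton X-100 throughout. To preadsorb, rock the diluted antibody overnight at 4°C with a few dozen fixed brains lacking HA, then use the supernatant.

The extra cell bodies may be real, though. GAL80 can fail to silence whole cell groups, even ones that express the gene whose promoter drives it, and UAS constructs can leak. Alongside the titration, stain flies with no HA transgene, flies with the UAS construct alone, your genotype minus GAL80, and your full genotype without primary, imaging all at identical settings.

Staining in HA-free flies that needs the primary indicates cross-reactivity, which dilution and preadsorption should reduce. Cells that appear with the UAS construct alone indicate leak, best fixed with another insertion site. Cells that need GAL4 and match groups in the brains without GAL80 suggest escape from suppression, so try a second GAL80 copy or a split-GAL4, and stain again to confirm they're gone. Signal without primary comes from autofluorescence or the secondary, and a highly cross-adsorbed far-red secondary at 1:500 helps with both.

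Some haze could also be your receptor in fine processes, particularly if HA-free brains are clean. Those processes may belong to the extra cells, so confirm with a narrower driver before assigning them to your target. If HA-free brains still stain after preadsorption, switch to a monoclonal such as rat 3F10, and send us the lot number and control images so we can investigate.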